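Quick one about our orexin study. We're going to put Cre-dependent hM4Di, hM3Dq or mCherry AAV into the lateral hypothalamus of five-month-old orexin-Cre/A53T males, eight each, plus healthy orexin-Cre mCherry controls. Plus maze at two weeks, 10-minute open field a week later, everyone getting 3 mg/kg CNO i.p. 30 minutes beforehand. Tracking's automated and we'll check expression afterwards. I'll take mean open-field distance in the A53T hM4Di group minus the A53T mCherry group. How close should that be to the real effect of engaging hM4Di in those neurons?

My first thought is that CNO converts partly to clozapine, which can affect locomotion by itself. But both groups in this subtraction get the same dose and share the A53T background, surgery and viral exposure, so that effect should largely cancel. To mislead me, it would have to differ between groups or sedate the mice enough to leave no room for a further fall. At 3 mg/kg I expect little sedation, and clozapine acting on hM4Di is part of the intended effect.

I also wonder about the earlier plus-maze dose. A week is ample for clearance and receptor recovery, and both groups have the same testing history. A lasting effect of one inhibition episode is possible, but probably small. Three weeks is normally enough for AAV expression, and testing at 30–40 minutes falls within the drug's active window.

So I expect the difference to be a fair estimate of engaging hM4Di in the transduced orexin neurons of these A53T males, with little systematic bias. Its closeness will depend mainly on variation between mice. With eight per group, the standard error is half the between-animal standard deviation, giving a 95% interval of roughly one standard deviation either way.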